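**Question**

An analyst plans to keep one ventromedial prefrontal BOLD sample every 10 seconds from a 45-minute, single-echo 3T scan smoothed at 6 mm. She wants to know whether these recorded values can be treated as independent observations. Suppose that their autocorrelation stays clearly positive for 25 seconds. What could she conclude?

**Model answer**

Persistence can have several sources, and such a measure misleads when it is all credited to one. In this region, voxels with poor temporal signal-to-noise ratio can show prolonged autocorrelation, probably from slow noise near the sinuses. The evidence is inconsistent across laboratories, so anyone claiming long neural timescales should check that relationship, adjust for it and seek the remainder in an independent acquisition.

This analyst, however, attributes the persistence to nothing. Her question concerns the recorded values, which are equally dependent whether neurons or breathing made them so. She can read the autocorrelation as it stands: samples 10 seconds apart are not independent, and she should use an ordinary time-series model that allows for serial correlation.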